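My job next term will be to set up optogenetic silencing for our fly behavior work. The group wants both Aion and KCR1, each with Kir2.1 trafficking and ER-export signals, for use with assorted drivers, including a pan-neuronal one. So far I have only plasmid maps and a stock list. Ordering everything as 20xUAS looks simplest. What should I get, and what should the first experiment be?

An opsin can inhibit behavior on cue in an animal whose behavior was already abnormal. With these signals, 20xUAS Aion can do just that in larval nociceptive neurons, so a light effect alone won't tell me that a line is sound.

I'll therefore choose separately. Aion goes in at 5xUAS, which still silences. For KCR1 I'll take the validated 20xUAS lines, since its performance at 5xUAS isn't established. They leave unlit memory intact and do silence, though sometimes incompletely. Pan-neuronal KCR1 will cost me about a quarter of the animals during development, even in darkness, so those crosses need to be larger.

My first experiment will put unactivated, retinal-fed animals beside driver-only and effector-only controls. If they differ, I'll eliminate stray light, give the Aion animals 595 nm closing light, and measure again. Should that restore behavior, my lighting needs fixing. Should it not, I'll try less expression and repeat the test. When the baselines agree, I'll confirm inhibition and recovery and add the line to our working stocks.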